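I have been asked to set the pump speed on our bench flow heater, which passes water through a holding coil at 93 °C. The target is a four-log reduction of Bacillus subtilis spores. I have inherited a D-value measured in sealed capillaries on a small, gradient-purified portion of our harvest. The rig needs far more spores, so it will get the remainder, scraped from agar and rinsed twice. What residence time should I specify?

My first thought was to multiply D by four. But lightly washed spores outlast purified ones in wet heat, especially when grown on plates, so I would probably run the pump too fast. Checking core water, calcium dipicolinate or germination would not help, because all three can match while resistance differs.

I need a curve for the feed itself. I will heat the twice-rinsed spores at 93 °C, in the rig's water at working concentration, and plot log10(N/N0), the log surviving fraction, against time. I will read off where it reaches −4. Only if it is straight that far can I use D = −1/slope and a hold of 4D.

I will repeat this with another harvest and take the slower result, adding heating lag and a batch margin. The fastest-moving liquid must receive that exposure. The purity effect rests on few strains, mostly in dense suspensions, so I will confirm the setting by counting outlet survivors, with enough of the same feed to detect four logs. If anyone changes the rinsing, I must measure again.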